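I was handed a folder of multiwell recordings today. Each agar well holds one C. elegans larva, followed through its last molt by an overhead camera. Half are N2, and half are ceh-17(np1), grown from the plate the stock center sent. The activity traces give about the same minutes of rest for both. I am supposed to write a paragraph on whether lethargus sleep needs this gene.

I can't call it dispensable yet. That stock also carries fln-2(ot611), and this or another background variant hides a quiescence deficit that emerges after outcrossing. More wells would only repeat the bias. I'll genotype fln-2 in both strains and our mating males, backcross to verified N2, keep np1 animals lacking ot611, and record them beside both parents. Meanwhile, I'll plot each sleep bout against the preceding motion bout. Wild type sleeps longer after longer activity, and that link is impaired in ceh-17 before and after outcrossing, so today's traces may already reveal it.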